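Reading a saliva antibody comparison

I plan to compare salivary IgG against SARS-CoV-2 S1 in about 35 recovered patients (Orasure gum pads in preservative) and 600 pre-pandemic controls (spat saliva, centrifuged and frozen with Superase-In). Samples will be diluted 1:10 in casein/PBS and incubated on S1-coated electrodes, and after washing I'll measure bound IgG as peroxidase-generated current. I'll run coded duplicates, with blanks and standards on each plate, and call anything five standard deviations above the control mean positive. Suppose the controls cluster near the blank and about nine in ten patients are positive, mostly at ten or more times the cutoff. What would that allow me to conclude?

Collection method differs along with infection history, so its possible contribution needs sizing. Gum pads sample crevicular fluid, which is richer in IgG than spat saliva, and could therefore raise nonspecific binding, although the preservative dilutes that fluid. To explain the result, background would have to rise to ten times a cutoff already five standard deviations above the control mean. With controls near the blank and casein blocking, a severalfold difference in total IgG is unlikely to achieve that. Centrifugation and freezing leave soluble IgG largely intact, so they are also unlikely to have erased a comparable control signal.

Preservative or Superase-In could conceivably alter the current directly, but both are diluted tenfold and washed away before the peroxidase reaction. Any residual effect would matter mainly for borderline samples.

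The result would therefore support the conclusion that most recovered patients have readily detectable salivary anti-S1 IgG, and that the assay separates them clearly from pre-pandemic controls. Sensitivity would be about 90% in similar patients, with a rough uncertainty range of 75–97%. The exact cutoff and specificity apply to spat saliva and would need confirming with antibody-negative pad samples before diagnostic use, but that does not undermine the main finding.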